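Analyses of choice history are meant to reveal what an animal does after a mistake. Engaged mice tend to switch sides, but disengaged mice keep choosing one side and supply a disproportionate share of errors. Analysed together, the trials suggest repetition and conceal the switching.

Biofilm staining has a related weakness. Bacteria coat both the floor of a well and its wall at the waterline, and the usual reading adds the two. A thick waterline ring can mask a strong response on the floor. Both methods merge unlike components before anyone has examined them.

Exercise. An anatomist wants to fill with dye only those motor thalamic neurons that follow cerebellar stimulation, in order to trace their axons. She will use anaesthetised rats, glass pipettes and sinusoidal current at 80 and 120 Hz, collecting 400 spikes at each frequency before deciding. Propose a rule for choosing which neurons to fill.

Solution. The tempting rule is a threshold on the phase-locking value (PLV), which averages spikes as unit vectors. Clusters of spikes within the cycle correspond to the two behavioural states or the two regions of the well. Opposed clusters subtract, so she would pass over strong followers and trace a biased sample.

It is a particular fact of this pathway that spikes often gather at two phases 180° apart, especially in the highly effective range she has chosen. Such regular spacing means that she need not separate the clusters. Doubling turns phases of 40° and 220° into the same angle, 80°.

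At each frequency, she should display the histogram and compute PLV from both original and doubled phases. She should fill the neuron if the larger value exceeds 4.2/√400 = 0.21 at either frequency, a conservative threshold that leaves room for testing both.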